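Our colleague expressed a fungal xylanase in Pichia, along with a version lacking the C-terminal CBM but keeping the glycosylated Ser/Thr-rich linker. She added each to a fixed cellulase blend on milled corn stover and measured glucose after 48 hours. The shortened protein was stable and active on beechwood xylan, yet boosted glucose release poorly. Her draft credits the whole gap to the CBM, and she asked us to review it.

The draft needs a third protein. A glycosylated linker left without its CBM can make an enzyme worse on biomass than the catalytic domain alone, inflating the module's apparent value as much as severalfold. Her stability and xylan checks cannot exclude this. Nonspecific binding might be responsible, but that is unproven. We recommend these steps.

1. Produce the full-length enzyme, the existing truncation and the bare catalytic domain in the same Pichia host.

2. Locate the domain's last helix in a model or homologous structure. End the new construct a few residues later, before the Ser/Thr-rich stretch, because cutting too close may cost stability.

3. Determine all three melting temperatures and hydrolyze well below the lowest. Lengthen the new construct if it is unstable in the assay.

4. Measure activity per mole on both xylan and stover. Load by moles, since activity units on isolated xylan may rank the proteins differently from biomass.

5. Titrate each into the fixed blend across at least a hundredfold range, with closely spaced low doses. Interpolate the dose D giving equal glucose at 48 hours. Use several glucose targets and estimate uncertainty from replicates, because small yield differences become large dose ratios near a plateau.

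6. Calculate D(bare)/D(full-length), the net benefit of CBM plus linker, and D(linker retained)/D(bare), the leftover linker's effect. Her original comparison equals their product. If the second ratio is near one, the controls agree. If it is clearly higher, she should lead with the net benefit and show both.

Neither ratio isolates the CBM perfectly, because a linker with a free end may behave differently. Findings also vary among laboratories, and her linker could be neutral or helpful. She should check at her intended solids loading, since CBM benefits can shrink in thick slurries.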